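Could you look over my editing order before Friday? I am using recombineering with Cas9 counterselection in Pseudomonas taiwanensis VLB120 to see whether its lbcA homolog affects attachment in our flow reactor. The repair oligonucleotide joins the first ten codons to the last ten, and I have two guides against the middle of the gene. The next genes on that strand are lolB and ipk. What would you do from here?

Replace the oligonucleotide with a donor carrying aacC1 between homology arms, facing lolB, with its own promoter and no terminator. Spare lolB's ribosome-binding site and start codon. Select on gentamicin, verify that lbcA is absent, and never excise the marker.

Whichever tool makes it, a scarless deletion can remove signals needed to express essential lolB and ipk. The P. aeruginosa locus tolerates this cassette only facing forward, and in-frame deletion fails there. Rescue by the cassette's promoter is unproven, as is transfer to your species, so measure both downstream transcripts against the parent.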